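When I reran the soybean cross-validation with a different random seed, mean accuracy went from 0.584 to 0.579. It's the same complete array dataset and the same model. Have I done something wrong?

No, a difference of 0.005 is normal. The seed changes which lines fall into each fold, so the model trains and tests on slightly different sets. Both runs are telling you that accuracy is about 0.58.

For the final analysis:

- Repeat the cross-validation with 20 to 50 seeds and report the mean and standard deviation to two decimal places. That spread describes sensitivity to the split, so it understates uncertainty in new material.
- Save the seeds and fold assignments so you can reproduce the result.
- Use identical folds when comparing models and look at the paired differences, so a lucky split is not mistaken for an improvement.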